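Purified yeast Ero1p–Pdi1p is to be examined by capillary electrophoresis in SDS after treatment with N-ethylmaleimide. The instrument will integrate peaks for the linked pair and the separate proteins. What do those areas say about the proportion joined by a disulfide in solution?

Detection follows unfolding, so, with new bonding blocked, linked fraction = original bonded fraction − fraction lost. The peak therefore sets a minimum.

Human Ero1–PDI, although 1:1, runs about 15% linked on gels and about 90% without resolving Cys400, which makes yeast worth checking. Obtain the partner ratio from a reduced run. If linkage falls well short, test separate resolving-cysteine alanine mutants, keeping the one that migrates like wild type. Neither comparison supplies the loss term, since ratios ignore bonds and mutations may stabilize them. Report the wild-type minimum with both alongside.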